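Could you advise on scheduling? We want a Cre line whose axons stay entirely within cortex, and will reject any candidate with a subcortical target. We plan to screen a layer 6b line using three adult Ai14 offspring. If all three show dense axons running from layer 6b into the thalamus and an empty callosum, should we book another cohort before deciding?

An empty tract beside a bright one always makes me hesitate, because a method strong enough for the major signal may leave a minor one undetectable. Your callosum could well be such a false blank. Ai14 can miss crossing layer 6b axons altogether, probably because they are too faintly labeled. Anyone claiming their absence would need a strong Cre-dependent virus in one hemisphere and sections through both the callosum and the opposite cortex.

For that to mislead you, however, your decision would have to rest on something unseen. Yours would rest on the thalamic axons that you can see. One subcortical target disqualifies the line, and finding further pathways could never reverse that. If the three brains look as you describe, record the callosal axons as "not detected," reject the line and book no further cohort.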